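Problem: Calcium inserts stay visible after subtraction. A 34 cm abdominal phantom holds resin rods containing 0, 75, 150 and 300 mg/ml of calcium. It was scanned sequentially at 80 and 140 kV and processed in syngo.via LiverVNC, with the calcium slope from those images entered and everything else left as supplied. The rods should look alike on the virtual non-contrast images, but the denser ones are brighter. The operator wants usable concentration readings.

Likely cause: The iodine beam-hardening correction is still on. It treats your slope as a head-sized iodine ratio and adjusts it for size, which your measurement already includes. A head-derived slope is also overcorrected, because calcium's ratio changes less than iodine's.

Calculated/true concentration is approximately (R_true − 1)/(R_effective − 1), where R_effective is the ratio after adjustment. Sequential ratios can rise with size, so expect leftover calcium and abdominal readings about a fifth low. Split-filter ratios can fall instead, apparently taking R_effective near or past one and saturating inserts black or white.

Remedy: Switch the correction off. Fit low-energy HU against high-energy HU at your subject's size and enter that slope. Choose fat and resin as basis materials, then recalibrate enhancement against known concentration. More dose will not remove the bias.

Verification: Compare each subtracted rod with the calcium-free rod, since resin itself sits above zero HU. Residuals that climb with concentration mean the ratio is too high, and falling residuals mean it is too low. Evidence across scanners is lacking, so measure a second phantom size before predicting your own system's bias.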